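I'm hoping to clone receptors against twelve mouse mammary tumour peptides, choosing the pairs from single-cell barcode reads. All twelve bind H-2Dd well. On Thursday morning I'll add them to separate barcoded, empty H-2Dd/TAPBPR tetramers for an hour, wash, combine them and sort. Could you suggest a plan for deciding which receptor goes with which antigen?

Start loading on Wednesday, giving each tetramer a tenfold molar excess of peptide over monomer overnight at 4 °C. Good binders still enter chaperoned H-2Dd slowly, and washing cannot strip the TAPBPR left after an hour. It weakens staining, perhaps raising the EC50 2.5-fold, and could move peptides between barcodes, so you might clone misassigned receptors.

Wash all twelve separately and check each by SDS-PAGE against a peptide-free control, since this timing is established for only one peptide. Combine those lacking the 45–50 kDa TAPBPR band, then assign receptors by barcode.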